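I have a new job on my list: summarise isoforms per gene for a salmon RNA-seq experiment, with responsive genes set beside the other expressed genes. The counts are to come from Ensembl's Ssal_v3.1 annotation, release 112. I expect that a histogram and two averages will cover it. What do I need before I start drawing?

I should first tabulate distinct transcripts per gene across the whole GTF, before any filtering, and look at the top end. In this release the counts stop at ten. If I took that value literally, I would make ten look like the most a salmon gene can produce, and both averages would inherit the assumption. The annotation cannot tell me how many isoforms those genes really make. I will keep them in the histogram, label the final bar "ten or more", and state what fraction of each group lands there.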